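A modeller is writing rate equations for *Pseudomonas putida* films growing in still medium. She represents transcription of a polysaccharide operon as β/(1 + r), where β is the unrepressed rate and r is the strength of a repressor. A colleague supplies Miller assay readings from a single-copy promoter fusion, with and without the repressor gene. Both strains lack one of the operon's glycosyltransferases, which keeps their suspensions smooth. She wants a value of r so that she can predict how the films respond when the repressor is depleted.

Setting r to the supplied ratio minus one could give the model a repressor that barely acts in real films. To see why, write mean log activity as

y = μ + a·x + b·z + c·x·z,

where x is 1 when the regulator is deleted, z is 1 when the glycosyltransferase is deleted, and each is otherwise 0.

With the matrix intact, mutant minus control equals a. With the matrix gene missing, it equals (μ + a + b + c) − (μ + b) = a + c. The shared deletion's own effect, b, cancels, but the interaction, c, survives. Replication only estimates a + c more precisely.

The model describes matrix-producing cells, so with natural logs it needs r = exp(a) − 1. If a is near zero and exp(c) is about two, the shortcut gives r near one when it should be near zero.

The measurements follow from this algebra.

1. To obtain a, build wild type and regulator mutant with the same single-copy fusion and every matrix gene intact.
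2. To obtain c, grow the existing pair alongside them. Use the films' medium, temperature and still conditions, since the coefficients can depend on all three.
3. Disperse film and liquid together, and read OD600 from the assayed suspension. Check total protein if clumps remain, because undercounted biomass inflates activity.
4. Calculate Miller units = 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).
5. Fit the equation as a two-way ANOVA. Report exp(a), its confidence interval and the absolute difference, and carry the interval into r. If exp(a) is close to one, omit the repression term.
6. Accept the smooth strains as substitutes only if c is tightly bounded near zero. Otherwise, verify genotypes and normalisation and keep the intact estimate.

Evidence for such interactions is narrow, coming from one promoter in another species. Here c could be positive, negative or zero, and the fit is how she finds out.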